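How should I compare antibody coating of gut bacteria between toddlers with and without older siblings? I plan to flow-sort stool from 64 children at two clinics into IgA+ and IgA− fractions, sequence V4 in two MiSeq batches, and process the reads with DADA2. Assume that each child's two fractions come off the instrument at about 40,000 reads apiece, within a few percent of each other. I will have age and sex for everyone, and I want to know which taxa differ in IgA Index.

Your two fractions will have nearly the same raw read count in every child, which keeps this analysis simple.

In experiments like yours, the overall IgA Index profile varies with how unequal the paired read counts are, even after both fractions have been rarefied to one depth. When that inequality differs among children, it is sensible to record log2(IgA+ reads / IgA− reads) and report models with and without it. For you, that quantity will sit near zero throughout, leaving a depth term nothing to explain. The usual procedure will do.

1. Spread children with and without siblings across both batches. The index tends to vary by batch, and you cannot count on ComBat or percentile normalization to remove that afterward.

2. After denoising, rarefy each fraction to a common depth, such as 5,000 reads, and convert the counts to relative abundances.

3. Add 0.0000001 to each abundance so that zeros have a logarithm. Calling the resulting IgA+ and IgA− values pos and neg, calculate index = −(log pos − log neg) / (log pos + log neg). Positive values indicate enrichment in the coated fraction.

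4. Remove any taxon that is missing from 75% or more of the samples in either batch.

5. Compute Euclidean distances between the children's index profiles, and test batch by PERMANOVA to see how much variation goes with it.

6. For each remaining taxon, fit index ~ sibling group + batch + clinic + age + sex. Control the false discovery rate across taxa.

7. Bootstrap the significant taxa by resampling children, and check that each difference points the same way in both batches.

Archive the raw counts as you normally would, and run the sibling comparison without a depth term.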